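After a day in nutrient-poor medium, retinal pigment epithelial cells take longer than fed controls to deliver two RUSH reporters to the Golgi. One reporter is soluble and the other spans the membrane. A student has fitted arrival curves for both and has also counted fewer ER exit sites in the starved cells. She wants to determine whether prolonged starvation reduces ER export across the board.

A reporter must come free before it travels. For sequential steps with rates r and k, mean arrival takes 1/r + 1/k. Lowering r therefore delays both reporters even when k is unchanged. Exit-site counts cannot resolve this, because they can drop while transport recovers.

The solution is to obtain measurements without that r. Compare fed, 2-hour and 24-hour cultures using an FKBP cargo released by disaggregation, plus the initial brightening of native, SNAP-tagged ERGIC-53 puncta. A general defect predicts slowing throughout. Slowing confined to RUSH supports only a cargo or assay effect.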